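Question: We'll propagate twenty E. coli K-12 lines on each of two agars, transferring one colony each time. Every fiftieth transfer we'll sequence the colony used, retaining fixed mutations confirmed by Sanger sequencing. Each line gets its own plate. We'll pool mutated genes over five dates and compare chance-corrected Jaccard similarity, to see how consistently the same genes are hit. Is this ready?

Best answer: Most people would worry about neighbouring streaks mixing and creating shared mutations, but separate plates address that.

Pooling across dates looks riskier, since a score can separate groups through an incidental ingredient. In mixed populations, variants come and go, and calling errors do too. Private ones inflate the Jaccard denominator, so the treatment with more appears less parallel. Cutoffs and chance correction don't fix that, which is why such comparisons are run with and without single-date mutations.

That requires calls that can disappear. Yours are confirmed and fixed in the colony that founds the rest of the line. Barring rare reversion or deletion, every descendant inherits them, including those first found at the last date. Your pooled list already describes lasting change. Go ahead, and test the difference between agars by permuting whole lines.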